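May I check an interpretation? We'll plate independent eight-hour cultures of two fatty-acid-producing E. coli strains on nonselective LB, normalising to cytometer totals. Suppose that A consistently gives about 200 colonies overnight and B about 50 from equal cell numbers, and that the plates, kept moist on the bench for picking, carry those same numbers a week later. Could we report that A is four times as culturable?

Counting error is the obvious concern, but both numbers are comfortably countable and replicated. Overnight scoring of stressed cells also raises the possibility of mistaking delay for inability. Producers can add colonies for about five days, probably as injured cells recover, so a slower but more viable strain can lose an early comparison.

For that to happen, though, colonies must appear after the count. Your picking plates would have gained none in a week, so both strains would already have plateaued by the first morning.

Yes, use the overnight counts. Divide CFU/mL by total cells/mL for each culture, and report the fourfold difference with its variation between cultures.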